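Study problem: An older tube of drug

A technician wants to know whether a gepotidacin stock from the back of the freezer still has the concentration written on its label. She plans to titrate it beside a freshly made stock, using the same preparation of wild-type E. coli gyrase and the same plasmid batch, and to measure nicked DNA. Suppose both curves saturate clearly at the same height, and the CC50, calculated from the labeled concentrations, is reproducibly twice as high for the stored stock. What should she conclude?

Question 1. When does a comparison of CC50 values give the wrong answer, and is this such a case?

Answer. It can fail when the task is to decide whether an enzyme variant is drug-sensitive. A resistant E. coli gyrase can show an unraised CC50 with gepotidacin even though its maximal cleavage has collapsed, because each midpoint is defined against that enzyme's own maximum. The technician, however, is using one enzyme preparation and one compound, and both curves reach the same plateau. An error in stock concentration simply moves the curve along the concentration axis, which is exactly what CC50 measures.

Question 2. How should she carry out the comparison?

Answer. She should dilute both stocks according to their labels, keep the solvent content equal, and include drug-free reactions. Workable conditions are 100 nM holoenzyme, 10 nM negatively supercoiled plasmid and 0–25 μM drug for 20 minutes at 37 °C. After stopping the reactions and running them side by side, she should quantify the nicked band, since gepotidacin produces single-stranded breaks. She then subtracts the drug-free background and fits each series against its nominal concentrations. Repeating the dilutions independently shows whether a shift exceeds ordinary pipetting and gel variation.

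Question 3. How does she turn the shift into a concentration, and what should she do with the tube?

Answer. At the midpoint, both reactions contain the same amount of active drug. The effective concentration of the stored stock is therefore its labeled concentration × (CC50 of fresh stock / CC50 of stored stock). With the supposed doubling, the ratio is one half, so the old tube supplies about half as much active gepotidacin as its label states. The CC50 shift is the right readout here. She should mark the old tube as under strength and use the fresh stock for her experiments.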